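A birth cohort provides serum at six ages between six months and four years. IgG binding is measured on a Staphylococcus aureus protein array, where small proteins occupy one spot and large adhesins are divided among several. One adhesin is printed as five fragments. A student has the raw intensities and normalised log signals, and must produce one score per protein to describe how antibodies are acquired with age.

**1. How do the five readings arise, and what does that mean for scoring?**

Each fragment captures antibodies to a different region, and those responses can develop at different speeds. An immunodominant region may reach a biological plateau or the assay's ceiling before the first sample. The obvious score, the brightest fragment, then stays constant while the other regions gain antibodies. Checking whether the top fragment switches gives false comfort, because the same one always wins.

**2. How can the student tell whether this is happening?**

For each child and protein, she should calculate the Pearson correlation of log signals across ages for every fragment pair, which makes ten pairs for this adhesin. She then averages over pairs and children to reduce noise. Real antigens should generally correlate better than proteins near background, so she flags bright proteins that do not.

Plotting each fragment against age distinguishes a high, flat fragment above changing ones from a lone responder among silent ones. She should also inspect raw intensities for saturation. If possible, she can probe the array with unrelated human monoclonal antibodies, whose failure to bind would argue against nonspecific capture. The evidence for masking is narrow, and saturation is unproven as its cause, so these checks come first.

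**3. What should she report if a dominant fragment does hide change?**

She should add all five log signals and divide by five, using the same fragments at every age. The bright fragment stays in because it may carry the strongest real response. If four fragments rise by d beneath a constant fifth, the mean rises by 4d/5 and the maximum by zero. Single-spot proteins keep their values.

She then compares trends from the mean, the maximum and each fragment, also reporting the dominant region and the rest separately if the mean remains nearly flat. For a lone unsaturated responder, the maximum remains reasonable, since averaging would show only d/5.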